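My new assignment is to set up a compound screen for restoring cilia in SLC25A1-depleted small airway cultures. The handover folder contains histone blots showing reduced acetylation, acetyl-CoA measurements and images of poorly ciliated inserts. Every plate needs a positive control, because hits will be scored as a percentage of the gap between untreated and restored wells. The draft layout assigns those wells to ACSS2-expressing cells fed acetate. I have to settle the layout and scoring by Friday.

Those wells could wreck every score. ACSS2 raises bulk acetyl-CoA, yet with acetate it will probably leave these cells less ciliated than untreated knockdowns. My denominator would turn negative, making harmful compounds look helpful.

I'll pilot SLC13A5 plus citrate instead, since citrate needs that transporter to enter, with transporter-only wells and wild-type carrier add-back alongside. I'll confirm uptake and accept a positive control only if ciliated area improves at three weeks. Citrate should recover just part of the deficit, so undepleted wells stay on the plate to mark normal ciliation.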